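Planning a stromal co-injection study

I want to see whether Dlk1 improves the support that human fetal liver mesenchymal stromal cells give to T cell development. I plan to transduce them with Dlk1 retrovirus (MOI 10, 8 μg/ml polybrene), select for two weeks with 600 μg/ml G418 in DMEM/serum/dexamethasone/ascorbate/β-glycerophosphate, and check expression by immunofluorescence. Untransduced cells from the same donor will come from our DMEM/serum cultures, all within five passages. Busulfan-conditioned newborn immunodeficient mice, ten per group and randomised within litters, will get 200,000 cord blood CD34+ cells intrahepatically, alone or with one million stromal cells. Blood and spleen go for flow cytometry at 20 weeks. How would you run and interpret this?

Start with what separates your two stromal preparations. One receives Dlk1, but also retrovirus, polybrene, G418 and two weeks of dexamethasone, ascorbate and β-glycerophosphate. Those last three make up standard osteogenic induction medium, and two weeks is long enough to push these cells towards an osteoblast lineage, even without obvious mineralisation. Your controls stay in ordinary growth medium. Osteogenic commitment and glucocorticoid exposure can alter cell survival, cytokine secretion and haematopoietic support, plausibly as much as Dlk1 does. Matching donors and limiting passages won't cancel that, and Dlk1 staining won't reveal it.

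Dlk1 itself could also change the cells' identity, since it regulates mesenchymal differentiation. With matched handling, though, that would be part of its effect. It cannot be assumed to offset the induction medium.

As written, any difference at 20 weeks would compare osteogenically induced, selected Dlk1 cells with uninduced cells, and could not be attributed to Dlk1. A null result would be equally ambiguous.

I would select in DMEM/serum with G418 alone and add empty-vector cells transduced, selected and passaged in parallel. If the supplements are intentional, give them to both. Before injection, compare viability, CD73/CD90/CD105 and alkaline phosphatase or RUNX2. Keep the CD34-only group, balance cord donors across groups, and make Dlk1 versus empty vector your primary comparison. Measure absolute human CD3 counts alongside total human CD45, and add thymic CD4/CD8 profiles to help distinguish better T cell development from better general engraftment or peripheral expansion.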